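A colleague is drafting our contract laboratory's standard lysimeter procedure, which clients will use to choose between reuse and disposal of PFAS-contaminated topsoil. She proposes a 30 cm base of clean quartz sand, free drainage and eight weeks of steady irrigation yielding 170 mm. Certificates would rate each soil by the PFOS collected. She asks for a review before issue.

This draft could certify leaky soils as low-release. Drained sand that deep retains PFOS, and the main breakthrough takes months to appear.

Before fixing the design, compare outlets with and without the base, dripping leachate-level PFOS at the procedure's unsaturated flow. If the base adds a lag amounting to much of the 170 mm, first trial a slimmer base or none on small soil samples. That is not a proven cure, so check for fines in the leachate and changed soil moisture.

Approve the procedure once it requires extracting any sand and counting that PFOS as released in the mass balance.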